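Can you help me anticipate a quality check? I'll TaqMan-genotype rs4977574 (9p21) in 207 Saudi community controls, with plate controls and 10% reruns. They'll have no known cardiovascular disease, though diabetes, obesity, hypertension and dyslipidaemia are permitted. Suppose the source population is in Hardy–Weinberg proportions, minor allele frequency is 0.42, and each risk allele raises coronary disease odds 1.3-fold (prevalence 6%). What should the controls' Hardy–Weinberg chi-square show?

I'll follow the genotypes from the population to the final count. They start at about 33.6%, 48.7% and 17.6%, and I'll take the minor allele as the risk allele, since the direction barely matters.

The first loss is the 6% with coronary disease. Risks by genotype are roughly 4.8%, 6.1% and 7.8%, so removing those people lowers the allele frequency to about 0.416. Because the effect is nearly multiplicative, those remaining stay almost exactly in Hardy–Weinberg proportions.

Next I wonder whether admitting people with diabetes, obesity, hypertension or dyslipidaemia could skew things. Allowing them actually keeps the sample closer to the source population, and any undiagnosed coronary disease just puts back a few of the people removed. To reach the significance threshold with 207 people, I'd need a heterozygote deficit or excess of about 14%, or roughly 14 people. Nothing about these conditions should select on heterozygosity that strongly.

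Consanguinity deserves a thought in a Saudi sample, although your assumption of equilibrium sets it aside. Even an inbreeding coefficient of 0.03 would add only about 0.2 to the expected chi-square.

Finally, the DNA becomes a TaqMan call, where heterozygotes could be left uncalled or misread as homozygotes. That would have to happen to many samples, which is unlikely with clean clusters, a high call rate and concordant reruns.

So I expect counts near 71, 100 and 36, give or take five to seven each, and a nonsignificant chi-square on one degree of freedom. Its average should be about 1 and its median about 0.45, and it should fall below 3.84 about 95% of the time. If it came out higher, I'd inspect the cluster plots and consider chance, rather than blame the controls' metabolic health.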